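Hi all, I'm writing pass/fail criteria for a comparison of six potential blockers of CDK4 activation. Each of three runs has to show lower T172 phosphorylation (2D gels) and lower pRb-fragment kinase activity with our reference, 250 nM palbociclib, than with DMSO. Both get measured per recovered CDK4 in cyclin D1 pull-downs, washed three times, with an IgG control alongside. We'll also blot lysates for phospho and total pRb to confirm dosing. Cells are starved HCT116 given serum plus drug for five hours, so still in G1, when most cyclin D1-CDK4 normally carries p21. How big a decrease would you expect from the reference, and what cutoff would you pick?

Palbociclib occupies the ATP site of CDK4, whereas T172 is phosphorylated by a separate activating kinase, principally CDK7. Blocking CDK4 activity is therefore different from blocking its activation, and nothing in the drug's direct mechanism requires T172 phosphorylation to fall.

The two kinase readouts are not equivalent either. Lysate pRb records what happened inside cells with drug present. The pull-down measures what recovered enzyme can do after lysis, dilution and three washes, during which a reversible inhibitor can dissociate. Cellular pRb phosphorylation could drop sharply while the beads show full activity.

Cyclin D1-CDK4 is also a mixture of complexes. Most carries p21 at this stage, and complexes containing such inhibitors can bind palbociclib poorly. The drug can also shift CDK4 toward p21-free complexes, which may be more active once it washes away. Normalizing to recovered CDK4 corrects for quantity but not for this change in composition, so activity could even rise. The IgG control addresses only nonspecific recovery. Harvesting at five hours limits secondary effects of cell-cycle arrest, but that removes an indirect route by which the reference might have lowered the signals.

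No dependable decrease can thus be expected in either required measurement. Unchanged or higher values are plausible in a perfectly executed run, and any cutoff demanding a fall risks rejecting all three runs despite successful dosing.

A suitable reference must prevent the phosphorylation itself, leaving a difference that survives washing. A selective CDK7 inhibitor added with the serum should do this, although the size of its effect in these cells needs measuring.

Drop palbociclib from the pull-down criteria, retaining it only as a control for the lysate pRb blot, and pilot the CDK7 inhibitor against DMSO in replicate before fixing a number. If both readouts fall well beyond replicate scatter, adopt it and set each cutoff at half its mean decrease. If they do not, postpone the six-compound comparison, because the assay has not yet shown that it can detect blocked activation.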